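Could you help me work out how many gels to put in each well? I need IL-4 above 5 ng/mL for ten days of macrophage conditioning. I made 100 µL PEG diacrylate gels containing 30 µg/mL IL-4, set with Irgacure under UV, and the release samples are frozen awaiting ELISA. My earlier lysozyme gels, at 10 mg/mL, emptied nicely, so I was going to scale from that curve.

Run the ELISA before scaling anything. Dilute IL-4 may barely emerge after photocuring, probably through radical damage or tethering that abundant lysozyme masks. Adding gels is unlikely to rescue that.

Plan to recast them protein-free, including 5% 3-sulfopropyl acrylate potassium salt to retain IL-4 by charge. Wash for five days, sterilise, rinse, and incubate each overnight and through to 24 hours in 0.5 mL of 2 µg/mL IL-4 at 37 °C. Measure release using your culture volume and feeding schedule. Divide 5 ng/mL by the lowest single-gel concentration, round up, and verify that gel count experimentally.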